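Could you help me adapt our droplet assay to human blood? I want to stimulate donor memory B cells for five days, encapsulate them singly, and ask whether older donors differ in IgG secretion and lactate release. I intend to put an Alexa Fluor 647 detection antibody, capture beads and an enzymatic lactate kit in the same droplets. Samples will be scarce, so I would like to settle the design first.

Reserve some cells for a compatibility check. In mouse splenic B cells, the MAK064 kit makes this dye fade in roughly 10–60% of occupied droplets, leaving their IgG unmeasurable. That is reason to test your human cells.

Including your most strongly stimulated samples, image cells with kit, cells without it, and cell-free kit spiked with lactate, every ten minutes for an hour. Empty droplets reveal photobleaching but miss this problem.

Use whole-droplet brightness, as bead ratios can disguise dye loss. Subtract the lowest later reading from the first, divide by the first and multiply by 100. Flag results above the median plus three standard deviations for kit-free droplets containing cells, then check their tracking.

A stable combination can be used as planned. Should the cell-free mix also fade, change dye or kit and retest with live cells.

If only cells with kit fade, report each donor's flagged fraction and list those cells' IgG as unmeasurable. Keep their lactate, since exclusion biases the mouse samples toward lower release, and compare donors' IgG in parallel kit-free runs.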